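Why would a yeast geneticist pass over the biggest colonies on a plate? When an editing plasmid contains two copies of the same promoter, recombination between them probably discards part of the editing machinery. Those cells escape the work of cutting and repairing DNA, so they grow fastest and are often unedited.

More generally, growth favours cells that drop a costly addition, so descendants need not resemble what was built.

Exercise

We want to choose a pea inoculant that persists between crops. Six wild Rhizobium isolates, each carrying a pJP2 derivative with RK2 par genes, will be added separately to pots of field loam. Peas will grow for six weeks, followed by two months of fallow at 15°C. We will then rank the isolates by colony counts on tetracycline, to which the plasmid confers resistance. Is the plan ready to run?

Solution

Not yet. The resistance plasmid corresponds to the editing machinery, and multiplication around pea roots to colony growth. There is one difference. The yeast escapees probably keep their marker and appear on the plate, whereas rhizobia that lose this plasmid vanish from it. Choosing among resistant colonies cannot help, and a persistent isolate could be discarded as short-lived.

Despite the par genes, some wild Rhizobium isolates readily lose pJP2 derivatives, perhaps a quarter on limited evidence. Grow each isolate for about 20 generations without antibiotic, plate nonselectively, and patch at least 100 colonies onto tetracycline. Also measure retention in sterilised, singly inoculated pots taken through the same crop and fallow. Where loss occurs, give the isolate a chromosomal resistance marker validated against its parent before ranking it, since native soil microbes would swamp plates without antibiotic.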